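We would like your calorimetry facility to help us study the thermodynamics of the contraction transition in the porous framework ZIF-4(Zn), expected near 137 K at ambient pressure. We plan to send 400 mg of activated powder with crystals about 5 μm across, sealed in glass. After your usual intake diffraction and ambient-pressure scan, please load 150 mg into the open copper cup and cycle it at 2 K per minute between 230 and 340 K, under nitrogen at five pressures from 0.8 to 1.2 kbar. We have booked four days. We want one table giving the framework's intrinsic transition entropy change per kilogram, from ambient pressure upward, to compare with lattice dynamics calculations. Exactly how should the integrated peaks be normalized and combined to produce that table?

The usual reduction is to subtract the baseline, integrate heat flow divided by absolute temperature over time, and divide by the dry mass, here 0.000150 kg. That gives the framework's intrinsic entropy change only if its composition stays fixed.

Activation and sealed shipping address residual solvent, intake diffraction checks the phase, and thermal lag mainly shifts peaks without changing their areas. Your window lies far above 137 K, but a large contraction makes a strong pressure shift plausible.

The unresolved issue is whether nitrogen only squeezes the crystals. ZIF-4 can adsorb nitrogen, and the open cup exposes it to very dense gas. Its narrow windows are flexible, so exclusion from 5 μm crystals near room temperature cannot be assumed. Neither intake check tests this.

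Nitrogen inside could prop the pores open and suppress the transition, or be expelled on contraction, adding desorption heat. Even sharp, reproducible peaks could then describe the framework plus gas. Neither an empty-cup blank nor mass normalization removes that contribution, and a correction would need uptake data for both phases under pressure. Helium would enter even more readily. Keeping the gas out is simpler.

I therefore would not combine open-cup peaks into your table. I think nitrogen uptake is very likely, although its effect on the heat is uncertain. We should instead seal the powder in a deformable, gas-tight capsule with a pressure-transmitting liquid too bulky to enter the pores and fluid throughout your range. Use the first day for a capsule-and-liquid blank and one trial pressure, confirming a reversible peak in the window before running the rest.

Then apply the integral above using framework mass alone. Give each pressure its own row, with heating and cooling temperatures, entropy changes and uncertainties listed separately, and do not average across pressures. The ambient row should come from dry powder sealed without nitrogen, which could also adsorb near 137 K.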